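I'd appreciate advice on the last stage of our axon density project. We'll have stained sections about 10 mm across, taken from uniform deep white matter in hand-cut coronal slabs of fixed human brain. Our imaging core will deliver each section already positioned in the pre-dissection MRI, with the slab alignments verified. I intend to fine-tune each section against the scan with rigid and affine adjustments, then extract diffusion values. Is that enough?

Yes, stop at the affine adjustment. Extra freedom is needed when a photograph of a whole hand-cut slab is registered to MRI. That face generally matches a curved surface, so its in-plane and through-plane displacements have to be optimized together, guided by the anatomy across the slab.

Your sections will arrive with that placement settled, and they are small pieces of nearly featureless white matter. In such regions, non-linear refinement against MRI often exaggerates deformation. Linear refinement is workable.

Start each section from the position the core supplies. Remove the background, mask torn or damaged tissue, and convert the image to grayscale at MRI resolution. Run your rigid adjustment and then the affine one. After each, view the section over the resampled scan, confirm that any visible landmarks agree, and make sure the tissue hasn't been stretched implausibly.

Then extract the diffusion values using those linearly refined positions, as you planned.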